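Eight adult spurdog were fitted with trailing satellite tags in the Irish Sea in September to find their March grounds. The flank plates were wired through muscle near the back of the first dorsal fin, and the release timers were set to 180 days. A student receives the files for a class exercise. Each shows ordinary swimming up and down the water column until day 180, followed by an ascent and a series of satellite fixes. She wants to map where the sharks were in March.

**1. How does a record like this come about?**

A pop-up tag logs data while the shark tows it, then floats up and transmits once it comes free. It may be freed by its timer, by a safeguard triggered by constant depth, or by failure of the attachment.

**2. Do endings at about six months indicate failed attachments here?**

They do not. Wires in muscle alone can migrate out after roughly six to seven months, which is why year-long deployments call for a front wire through the cartilage at the first dorsal spine's base. That failure brings tags up ahead of schedule, with their plates and harness. These timers were set to 180 days, and the tags rose on that day, so the mounts lasted as long as required.

**3. How should she make the map?**

She should treat the endings as scheduled releases and plot each tag's first good-quality fix, allowing for any drift since surfacing. No record needs discarding because of plate position. Her files cannot, however, show whether the same mount would last a year.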